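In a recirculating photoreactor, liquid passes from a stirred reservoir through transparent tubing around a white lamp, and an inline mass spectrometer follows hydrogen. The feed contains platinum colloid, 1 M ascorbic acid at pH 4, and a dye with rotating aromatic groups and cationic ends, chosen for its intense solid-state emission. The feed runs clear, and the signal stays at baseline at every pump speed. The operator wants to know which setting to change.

The signal is roughly the product of photons absorbed, the fraction of excitations that survive to react, and the efficiency of turning those into collected hydrogen. Pumping cannot rescue a near-zero middle term. A free dye molecule sheds its energy by twisting, so that term becomes useful only within aggregates.

Building aggregates from cations takes an anion that pairs with them. Iodide and hexafluorophosphate do this well, whereas abundant ascorbate can hold the dye in solution. Total salt concentration is therefore a poor guide.

It follows that the feed must change. Titrate a sample with sodium iodide to its fluorescence plateau and confirm particles microscopically. Dose the reservoir accordingly, starting from 25 mL of 1 M stock per litre of final feed, then purge with nitrogen. Platinum remains catalytic in this mixture. Compare with a run dosed with water, and remove any inline filter that would trap the active solid.

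Accessible surface probably matters as well, so mix rapidly and avoid heating and slowly cooling the reservoir. Annealed crystals can be around ten times less active. That figure comes from one dye family, so verify it in your loop.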